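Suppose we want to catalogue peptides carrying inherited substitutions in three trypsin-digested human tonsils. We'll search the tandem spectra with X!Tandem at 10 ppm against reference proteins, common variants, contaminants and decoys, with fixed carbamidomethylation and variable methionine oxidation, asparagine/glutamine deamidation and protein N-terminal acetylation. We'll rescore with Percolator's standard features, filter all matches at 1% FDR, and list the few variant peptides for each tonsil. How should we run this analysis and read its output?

Your 1% FDR is an average dominated by reference peptides. As a rough illustration, 100,000 accepted matches contain 1,000 errors. If variants make up 5 to 10% of candidate peptides, they could attract 50 to 100 of those errors, against perhaps 500 true variant matches. That is about 10 to 15% error in the list you care about.

Mass mimicry adds errors that decoys model poorly. Asn to Asp and Gln to Glu add 0.984 Da, exactly as deamidation does, and give identical fragment masses. Ala to Ser and Phe to Tyr match oxidation of a nearby methionine. Modified peptides commonly make up several percent of matches, outnumbering true variants, and neither 10 ppm accuracy nor standard Percolator features will reliably separate them.

As planned, your list will probably be well above 1% false, so read it as a set of candidates. Keep the combined search, but estimate peptide-level FDR separately for variants using variant decoys, recognising that small counts make this imprecise. Compare each candidate with modified reference explanations, require fragments bracketing the substitution, and add predicted retention times and fragment intensities to the rescoring. Exclude Ile/Leu changes, treat deamidation-equivalent changes as unresolved without genotypes, and confirm important calls with donor DNA or synthetic peptides.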